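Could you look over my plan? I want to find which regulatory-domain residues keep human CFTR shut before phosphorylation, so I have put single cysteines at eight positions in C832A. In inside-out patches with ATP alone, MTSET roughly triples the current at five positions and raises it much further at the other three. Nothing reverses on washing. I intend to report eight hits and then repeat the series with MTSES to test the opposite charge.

C832A-CFTR still carries native cysteines and responds to cytoplasmic MTS reagents by itself. Expect MTSET to give it a lasting two- to threefold rise, so your five smaller responses demonstrate neither importance nor labeling. Responsive sites tend to rise more like ten- to twentyfold, though that is no cutoff.

Put plain C832A through these steps first, then each mutant:

1. Record for at least three minutes in 1 mM ATP.
2. Apply 50 µM MTSET to a plateau, and check whether more adds anything.
3. Wash with ATP present.
4. Add 75 nM PKA and wait for a plateau.

After subtracting leak, calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA). A hit needs an F significantly above the parent's. Report A too, since tiny baselines make F noisy.

Drop the MTSES series, because even 50 µM inhibits this background strongly and irreversibly. Try aspartate or glutamate substitutions, with their own validation. Findings differ between laboratories, so confirm both background effects on your rig.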